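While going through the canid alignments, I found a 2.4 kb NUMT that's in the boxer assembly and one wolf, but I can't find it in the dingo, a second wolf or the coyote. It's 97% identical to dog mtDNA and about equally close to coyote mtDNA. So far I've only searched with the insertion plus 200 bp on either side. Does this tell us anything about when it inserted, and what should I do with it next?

It suggests an insertion from around the time the dog and coyote mitochondrial lineages split, very roughly one to two million years ago, that may still be polymorphic. Those mitogenomes differ by around 4 to 6%, and a copy that entered the slowly evolving nucleus near their common ancestor would sit about equally far from both. Strictly, that dates the source sequence, and the insertion could be younger if it came from a lineage that has since disappeared.

The patchy distribution doesn't make it recent. Canids share plenty of ancestral variation and have interbred repeatedly, so an old insertion can be present in one wolf and missing from another. However, I wouldn't score the absences yet, because 200 bp of flank can fall entirely within a repeat, and an assembly gap also looks like absence.

First, take 2 to 5 kb on each side, mask the repeats and align the flanks to all five assemblies. Flanks that join cleanly indicate a true empty site. Ns or a contig end mean unknown, while missing flanking sequence suggests a later deletion. Check that the boxer and the positive wolf have identical breakpoints, and that the wolf assembly wasn't built using the boxer as a guide. Confirm that both copies are about 97% identical to dog mtDNA, since assembly may occasionally overwrite a NUMT with real mitochondrial sequence and make it look too young. The equal distance to coyote makes that unlikely here, but if they differ by several points, rebuild the higher one from long reads anchored in the flanks.

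Next, map raw reads to both the filled and empty alleles, with the mitogenome included to soak up true mitochondrial reads. Count only reads crossing the junctions. This also catches heterozygotes, which a haploid assembly hides. If reads aren't available but DNA is, a PCR with two flanking primers and one internal primer does the same job.

Then align the NUMT with dog, wolf, coyote, golden jackal and dhole mtDNA and build a tree in IQ-TREE. Include Himalayan wolf, as its divergent lineage is a useful comparison. Branching near the wolf and coyote split would support the older origin, though 2.4 kb will give only a broad date. If the polymorphism holds, genotype it in public Dog10K data to see how widespread it is.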